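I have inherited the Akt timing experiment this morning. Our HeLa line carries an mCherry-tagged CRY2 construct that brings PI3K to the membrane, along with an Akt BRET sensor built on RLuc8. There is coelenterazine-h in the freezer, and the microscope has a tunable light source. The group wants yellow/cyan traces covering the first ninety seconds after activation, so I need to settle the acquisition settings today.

My instinct is to aim near CRY2's absorption peak, but light around 440 nm can dim RLuc8/coelenterazine-h for up to two minutes. Cyan drops more than yellow, so my whole window could show false Akt activation.

I'll therefore use a narrow 490 nm band for 100 ms, starting around 55 µW/cm². That should trigger signaling and leave the reporter alone. Since these are only starting values, I'll confirm that mCherry reaches the membrane and that the ratio stays flat in identically pulsed cells containing sensor and substrate but no CRY2.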